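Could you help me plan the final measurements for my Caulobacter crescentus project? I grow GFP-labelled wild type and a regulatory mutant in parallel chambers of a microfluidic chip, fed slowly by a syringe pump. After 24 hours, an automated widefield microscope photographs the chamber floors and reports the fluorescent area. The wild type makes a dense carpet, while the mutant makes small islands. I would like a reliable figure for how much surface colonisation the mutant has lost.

First establish whether those islands are attached. Slow feeding can leave settled cells that fluoresce just like biofilm, making the mutant look better than it is. In spare wild-type chambers, increase the flow stepwise until drifting cells vanish and coverage levels off, with the carpet intact. Flush all experimental chambers at that rate for the same time, using complete medium at growth temperature, and photograph matching fields before and after. Restore the feeding rate and add propidium iodide to check for membrane damage. Count only islands that stay put and appear viable as biofilm.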